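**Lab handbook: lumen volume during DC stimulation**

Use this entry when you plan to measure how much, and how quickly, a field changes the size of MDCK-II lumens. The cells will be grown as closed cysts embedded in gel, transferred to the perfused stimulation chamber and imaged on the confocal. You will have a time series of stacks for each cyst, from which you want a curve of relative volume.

1. **Use ordinary, drug-free medium.** Stalling migration is relevant to domes, which deflate in a field while the monolayer around them moves. Cysts in gel inflate without that treatment, so the usual measurement applies.
2. **Mount a second gel with no current.** It shows how much the cysts grow over the same period under the same perfusion.
3. **Image one hour of baseline at 37 °C.** Cysts vary in size, so each needs its own reference volume.
4. **Apply 7.5 V/cm for four hours, then follow three hours of recovery.** MDCK-II cysts swell within hours at 5–10 V/cm, so this window captures the response.
5. **Collect 1 µm slices every ten minutes.** Leave room above and below each cyst so that the enlarging lumen stays within the stack.
6. **Calculate relative volume.** Sum the lumen areas, multiply by slice spacing and divide by the baseline mean, which puts large and small cysts on one scale.
7. **Plot stimulated and unstimulated cysts together.** Report the difference as field-induced swelling.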